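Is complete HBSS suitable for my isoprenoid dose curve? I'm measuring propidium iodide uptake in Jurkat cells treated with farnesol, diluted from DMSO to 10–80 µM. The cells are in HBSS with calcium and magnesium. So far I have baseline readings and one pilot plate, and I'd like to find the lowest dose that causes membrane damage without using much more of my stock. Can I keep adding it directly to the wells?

Keep your complete HBSS and add the farnesol directly.

The isoprenoid that calls for a different routine is farnesyl pyrophosphate, or FPP. Its killing depends on extracellular calcium, yet it can precipitate in calcium-containing buffer. If you were trying to conserve FPP, you would give it to cells in calcium-free saline, wait about 10 minutes, and then bring CaCl₂ to 2 mM.

You are using farnesol, the uncharged alcohol. It has no pyrophosphate group to form a poorly soluble calcium salt, so that reason for withholding calcium does not apply.

Make your dilution series in DMSO and add the same small volume to each well, mixing promptly because farnesol is hydrophobic. Include matched DMSO controls and a few detergent-lysed wells. Read over time, divide each well by its own baseline, and take the lowest dose that consistently separates from vehicle across independent runs. Report the exposure time with that dose, since a concentration that does nothing in an hour may damage cells later.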